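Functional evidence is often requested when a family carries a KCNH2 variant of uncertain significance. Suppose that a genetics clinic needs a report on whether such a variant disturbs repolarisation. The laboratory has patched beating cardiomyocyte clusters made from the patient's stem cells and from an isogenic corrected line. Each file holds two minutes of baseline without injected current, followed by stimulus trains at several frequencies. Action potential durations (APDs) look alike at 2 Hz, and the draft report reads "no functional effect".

That verdict cannot be issued until the baseline beats have been analysed. If mutant hERG channels close faster, less outward current remains in late diastole, and spontaneous beats begin from a more positive voltage. This probably changes the availability of other channels and lengthens the action potential. A stimulus fires the cell before that drift develops, so paced lines can look alike.

1. Before further analysis, name spontaneous and paced APD90 as the two endpoints. Correct for two tests, for example by using 0.025 for each, and disclose that the 2 Hz data have been seen.
2. Average at least ten consecutive stable beats per condition. Extract APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity.
3. Read the take-off potential immediately before each upstroke or stimulus, as well as the most negative diastolic voltage. The latter can match even when take-off differs.
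4. Base the paced comparison on 1 Hz, or the slowest rate that controls both lines. For new recordings, apply 3 ms pulses at 1.2–1.3 times threshold for about a minute, then try rates down to 0.2 Hz if intrinsic beating allows.
5. Tabulate the fraction captured at every rate, including 2, 3 and 4 Hz. Clusters with long APDs fail first, so those remaining at 2 Hz may look misleadingly normal.
6. If only spontaneous APD differs, examine cycle length. Rate is an unlikely cause if the longer-APD line beats at least as fast. Otherwise, compare clusters at overlapping cycle lengths. Test any correction formula on your paced data, because it may overcorrect.
7. Look for depolarised take-off, a slower upstroke and longer APD20, with the take-off gap closing during pacing. Seek support from monolayer field potentials and hERG deactivation kinetics, even if current density matches.

Report both endpoints to the clinic. Describe the mechanism as inferred, since evidence for it is limited and the usual size of the masking is unknown.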